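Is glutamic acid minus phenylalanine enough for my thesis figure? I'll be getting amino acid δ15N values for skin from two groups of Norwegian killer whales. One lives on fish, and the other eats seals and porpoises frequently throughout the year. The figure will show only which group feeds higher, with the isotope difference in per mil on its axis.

Subtract Phe from Glu for each whale and compare the group means. In this population's skin, that gap correctly ranks frequent mammal-eaters above fish-eaters.

Trouble arises when you convert it to a trophic position, which comes out about two levels too low, or try to detect occasional mammal-eaters. In North Pacific killer whale teeth, even the order reverses. You need only a ranking, from Norwegian skin, with frequent mammal-eaters. Labs' results differ, so confirm the order against your known diets as you plot, and go ahead with Glu − Phe.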